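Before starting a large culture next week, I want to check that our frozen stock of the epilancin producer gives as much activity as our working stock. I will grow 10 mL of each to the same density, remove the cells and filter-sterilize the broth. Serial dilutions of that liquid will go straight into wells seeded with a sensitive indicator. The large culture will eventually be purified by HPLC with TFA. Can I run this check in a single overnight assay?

Yes, one overnight assay will do. Make twofold dilutions of both supernatants on the same plate, include a growth control and a sterile medium control, and compare the last dilutions that keep the wells clear.

Epilancin activity does get underestimated when the peptide has been purified with TFA and then just dried and dissolved. That will matter for the product of your large culture. Before measuring its MIC, give it at least three rounds of lyophilization from 2 mM HCl to replace trifluoroacetate with chloride, then dissolve it in water and measure how much peptide you have.

The liquid in this check is spent broth, sampled before any chromatography. It will not have been exposed to TFA or dried, so there is no trifluoroacetate to replace, and a purification planned for later has no bearing on the reading. Test both supernatants just as they come through the filter, and take matching endpoints as your signal to start the large culture from the frozen stock.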